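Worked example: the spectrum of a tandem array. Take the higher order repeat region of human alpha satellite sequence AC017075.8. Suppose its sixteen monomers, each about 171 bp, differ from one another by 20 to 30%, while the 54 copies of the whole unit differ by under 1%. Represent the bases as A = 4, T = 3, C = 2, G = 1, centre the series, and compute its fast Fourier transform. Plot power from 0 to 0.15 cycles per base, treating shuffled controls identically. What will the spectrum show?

The whole unit is about 16 × 171 = 2,736 bp, and 54 copies span roughly 148 kb. Nearly exact repetition concentrates power at multiples of 1/2,736, or 0.000365 cycles per base. These lines lie about 54 frequency bins apart and are easily resolved. Identical monomers would leave only every sixteenth line, but their 20 to 30% differences recur in every unit and supply power to the lines between. The under 1% variation between units adds only a weak background.

The numerical encoding could alter which harmonics stand out, since each amplitude is a weighted sum of contributions from the four bases. Individual lines may nearly cancel, but erasing the nested pattern would require systematic cancellation across hundreds of frequencies. That is implausible when all four bases have distinct values and every substitution changes the signal.

The spectrum will show a fine comb of about 410 line positions up to 0.15 cycles per base, with generally much stronger peaks at every sixteenth position. These are the roughly 25 monomer harmonics, near 0.00585, 0.0117, 0.0175 and so on. Heights will be uneven, and the fundamental need not be tallest. Centring removes the zero-frequency spike, while the shuffled controls give a noisy, flat spectrum with neither comb.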